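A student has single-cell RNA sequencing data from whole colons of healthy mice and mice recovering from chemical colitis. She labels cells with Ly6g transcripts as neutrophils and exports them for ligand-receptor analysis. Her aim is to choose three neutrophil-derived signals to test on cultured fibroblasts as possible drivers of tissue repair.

**Question 1. What must she settle before ranking ligands?**

She must establish which exported cells are neutrophils. Distal absorptive colonocytes strongly express Ly6g RNA and protein without inflammation, whereas proximal epithelium has little or none. Neutrophils are scarce in healthy colon and poorly recovered by dissociation, so her candidates could be largely epithelial products. Raising the Ly6g cutoff fails because colonocytes can express more than neutrophils do.

**Question 2. How should she rebuild the population?**

She should select cells expressing Csf3r and Cxcr2 without Epcam or Krt8, then rerun the ranking. S100a8 or Lcn2 alone will not do, because inflamed epithelium can express both. Cells carrying Ly6g and Epcam should not be assumed to be doublets.

**Question 3. How can she check the new labels?**

Healthy samples should contain almost no neutrophils. Evidence for the epithelial pattern comes mainly from female BALB/c mice, so she should also plot Ly6g across her own epithelial clusters. If very few true neutrophils remain, she needs more cells before choosing ligands.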